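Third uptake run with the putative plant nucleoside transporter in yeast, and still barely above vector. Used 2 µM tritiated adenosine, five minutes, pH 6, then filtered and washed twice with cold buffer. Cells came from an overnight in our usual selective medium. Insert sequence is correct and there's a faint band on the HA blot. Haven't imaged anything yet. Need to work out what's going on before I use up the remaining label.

My best bet is that too little transporter is reaching the plasma membrane, given the faint band and overnight cells. I'll hold the label until I've checked that.

First I'll dilute to OD600 0.15, harvest at 0.6 to 0.8 and reblot, making sure the sugar suits the promoter. Heating samples at 37 °C avoids the aggregation that boiling causes. I'll also image by anti-HA staining or a GFP fusion. A perinuclear ring would suggest ER retention, so I'd try growth at 20 to 25 °C and moving or removing the tag. A vacuolar rim could mean it's really a tonoplast protein.

If it's at the surface, the next suspects are the conditions and then the substrate. A proton symporter may work better at pH 5 with glucose to energize the cells. For a label-free test, I can spot ade2 transformants on 0.15 to 1 mM adenosine as the sole purine source, alongside vector.

Then I'll do one small run with washed log-phase cells, 2% glucose and pH 5, sampling at 2, 10 and 30 minutes. I'll include vector, a known transporter such as Arabidopsis ENT3, and a 1 mM cold adenosine competition. If only the known transporter works, I'll test other nucleosides and nucleobases, then move to oocytes.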